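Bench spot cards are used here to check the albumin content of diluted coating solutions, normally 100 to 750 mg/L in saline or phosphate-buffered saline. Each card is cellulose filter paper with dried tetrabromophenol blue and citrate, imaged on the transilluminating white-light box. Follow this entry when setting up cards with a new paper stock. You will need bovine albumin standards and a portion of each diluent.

1. Apply 100 mM citrate at pH 4, let it dry, then apply and dry 5 mM dye. The familiar pH 3 recipe can forfeit about two-thirds of the slope on paper, and premixing also lowers sensitivity.

2. Make companion cards at pH 3 and 5, and run triplicate standards on all three together. The starting values come from a single laboratory, and slopes shift between sessions.

3. Record the red channel at 15 minutes. Select on slope, linear range and detection limit (3.3 × SD of intercept / absolute slope). The yellowest blank does not identify the most sensitive card.

4. Test 10, 100 and 250 mM citrate at the selected pH. Heavy buffering dulls the response, while light buffering can shorten the linear range. Repeat the pH comparison if you change strength substantially.

5. Calibrate in both diluents, because phosphate can override the dried citrate and mimic extra protein. If the curves disagree, try 500 mM citrate at pH 4, or fall back to pH 3.

6. Measure spiked coating solutions before releasing the cards, since a steep curve alone does not establish accuracy.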